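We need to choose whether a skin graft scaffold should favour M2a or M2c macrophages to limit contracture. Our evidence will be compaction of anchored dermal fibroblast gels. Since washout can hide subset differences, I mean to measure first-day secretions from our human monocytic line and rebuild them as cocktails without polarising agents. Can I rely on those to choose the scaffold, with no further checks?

Yes, rebuilding is workable, and an M1 cocktail gives less compaction than M2 cocktails in 2.5% serum. Your choice needs a check, though, because M2a versus M2c is the very contrast that cocktails may miss. They lack IL-6, lipids, vesicles and any proteins you do not measure.

Start with real media. For a minimum of one human line, 0–24-hour medium gives more compaction with M2c than with M2a, and that distinction is no longer clear after washout. Collect both the 0–24 and 24–48-hour windows. Compare their 72-hour compaction with plain medium and with each subset's agents, pre-incubated cell-free for a day, all at one serum level. Those controls reveal any direct action of the agents, which LPS plus IFN-γ is known to have.

If late medium separates your pair, use it. If only early medium does, beyond the controls, make cocktails from the means of three batches. Spike the agents into a portion, and confirm that it tracks early medium better than agents alone. Let the cocktails guide the scaffold choice if they pass and preserve the M2a–M2c difference. Otherwise, take both designs forward.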